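Dear Tomas,

Someone studying motion vision would naturally expect a neuron's response to flickering bars to expose the differences among its inputs. But every bar excites several at once, and their individual widths disappear in the sum. Recording them one by one can reveal what the combined map misses.

Biochemists face a related difficulty when a kinase binds a tiny minority of protein complexes. Sampling every complex can show no change, even if the bound ones are substantially altered, so they isolate the kinase with its passengers. In each case, pooling buries something that belongs to particular members. Keep that in mind for your experiment.

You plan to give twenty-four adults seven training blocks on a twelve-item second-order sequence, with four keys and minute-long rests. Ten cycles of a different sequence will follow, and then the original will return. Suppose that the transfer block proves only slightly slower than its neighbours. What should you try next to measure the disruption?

Your cycles are the separate inputs, and the earliest resemble the few altered complexes. Gaze evidence suggests that people start adapting within two or three cycles, and take about as long to recover the original. Your subtraction would probably lose something at both ends, through adapted transfer trials and an unsettled baseline. You might wrongly decide that training had failed.

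Unlike the biochemist, you need no new preparation. Plot median correct reaction time cycle by cycle. Commit now to an early window, such as trials 3 to 26, which skips the two unpredictable opening targets but isn't a validated setting. For initial cost, subtract the final training cycles, or the matching early training window if rests affect speed. Measure adaptation as early minus late transfer, less the corresponding training difference, and treat the return block as a separate measure of recovery.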